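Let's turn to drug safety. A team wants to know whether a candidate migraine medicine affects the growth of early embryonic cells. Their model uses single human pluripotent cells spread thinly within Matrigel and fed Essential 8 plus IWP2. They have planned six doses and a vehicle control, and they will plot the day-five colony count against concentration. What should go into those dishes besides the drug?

Most of you said Y-27632, because it works in flat culture. Here it leaves many cells dying even in the vehicle control. You then have few colonies to count, and a modest drug effect disappears into the noise.

The ingredient to add with it is serum albumin, which mTeSR1 contains and Essential 8 lacks. Seed every dish with one percent albumin, meaning 100 milligrams in ten millilitres, plus ten micromolar Y-27632 and two micromolar IWP2. Expect survival in the region of what ten percent CloneR provides. After a day, feed without albumin and carry on with both inhibitors. On day five, divide colonies by cells seeded and multiply by a hundred.

Remember that albumin binds many drugs, so consider starting your treatment after that medium change.

And would I promise this works in your cells? No, because the support is slim and laboratories have had mixed outcomes. Before any dosing, run drug-free triplicates with Y-27632, with albumin, with the two together and with CloneR.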